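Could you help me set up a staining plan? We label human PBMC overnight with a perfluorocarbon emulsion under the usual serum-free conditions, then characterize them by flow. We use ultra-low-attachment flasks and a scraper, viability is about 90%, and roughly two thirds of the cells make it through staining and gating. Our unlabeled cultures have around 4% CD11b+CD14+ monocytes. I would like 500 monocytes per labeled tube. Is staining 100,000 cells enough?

I would stain at least 420,000. Your figure works if labeling leaves the cell mixture unchanged, but the measured monocyte share can shrink tenfold or more, even with your flasks and scraper. You could finish with only 150–300 monocytes.

First, make sure the 4% comes from cells given the same medium, culture time and harvest, with only the emulsion omitted. Multiply it by 0.06–0.12, and you should anticipate about 0.24–0.48% after labeling.

Next, calculate acquisition a little more conservatively, as target / (baseline fraction × 0.05). For you, that is 500 / (0.04 × 0.05) = 250,000 live events. Dividing by 0.90 for viability and by two thirds for handling gives about 420,000 cells. Have the cytometer run until it reaches 500 monocytes.

Then test the assumption, because support for its exact size is limited. Split cells from several donors into labeled and unlabeled flasks, and reproduce any shipping delay. Divide each labeled frequency by its control, and substitute something just beneath the smallest ratio for 0.05.

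Give monocyte recovery its own line in your quality record, with both percentage and absolute yield. A preparation can pass viability, uptake and T cell stimulation tests while failing this one.

Finally, look for where the cells went. Sticking and CD14 internalization are both plausible, though unproven. Put the scraped flasks under a microscope, rinse with cold EDTA, and stain whatever comes off; monocytes there point to sticking. Gate independently on CD33 and HLA-DR too, since a preserved count with weak CD14 points to a hidden marker. These checks are diagnostic, and there is no proven harvesting remedy. Recording longer cannot undo any bias from cells left behind.

The adjustment does not extend to lymphocytes or to total CD11b+ or CD11b+CD16+ populations. Run a fresh pilot for isolated monocytes, briefer labeling or another agent.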